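A hydroponic grower would assume that manganese leaving the nutrient solution has entered the plants. In aerated tanks, however, about half can go elsewhere, possibly through precipitation or microbial oxidation. Call the whole loss uptake, and you award the crop metal it never absorbed.

Now take a bottle of arginine-rich histone, traditionally treated as the chromosomal protein H3. Other histones accompany H3 through purification and can outweigh it, so their effects get published under its name. Grower and biochemist have each let one part claim the whole.

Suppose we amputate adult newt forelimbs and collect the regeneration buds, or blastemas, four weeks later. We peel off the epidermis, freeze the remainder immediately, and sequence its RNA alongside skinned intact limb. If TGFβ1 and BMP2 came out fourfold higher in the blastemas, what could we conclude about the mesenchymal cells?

Again we have one number fed by several sources, and giving it all to our favourite risks overstating that source. Our RNA is the bottle of powder, and mesenchyme is the name on the label. What else is inside? Peeling removes epidermis but leaves vessels and their contents. Mesenchyme could appear activated merely because there is more blood.

You see, newt red cells keep their nuclei. They can carry both transcripts, along with those for matrix metalloproteases, and can clump in adult blastema vessels. Laboratories report mixed results, and their share of the signal is unmeasured, so you must check.

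Test whole blood, then purified erythrocytes if it is positive. Hybridize four-week sections and see whether the positive cells lie inside vessels. Until then, conclude only that the transcripts are enriched in the sampled tissue, naming accumulated erythrocytes alongside resident cells as possible sources.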